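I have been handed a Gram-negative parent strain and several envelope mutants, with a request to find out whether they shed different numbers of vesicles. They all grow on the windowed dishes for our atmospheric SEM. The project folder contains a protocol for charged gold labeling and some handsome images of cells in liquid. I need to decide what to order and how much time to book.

My first thought is that positive gold should suffice, since vesicles come from a negatively charged membrane. But binding does not guarantee visibility. Such tiny objects probably collect too little metal, and they can stay indistinct beside perfectly outlined cells. I could wrongly report that all the strains are alike. I need to stain the lipid itself, which means modified NCMIR counterstaining, a fume hood and two days.

On the first day, at room temperature, I will fix for 30 minutes in 0.1 M phosphate, pH 7.4, containing 1% paraformaldehyde and 3.5% glutaraldehyde, then rinse. Next come 20 minutes in 6 µM positive 1.4 nm Nanogold and 10 minutes of gold enhancement. After each of those two, and after every later staining reagent, I will try three distilled water washes of three minutes each.

Then comes the essential addition. I will rinse with 0.15 M cacodylate and 2 mM calcium chloride, pH 7.4, and use that buffer for 20 minutes of 2% osmium tetroxide with 1.5% potassium ferricyanide. Filtered 1% thiocarbohydrazide follows for 20 minutes, anchoring a second coat from 30 minutes in 2% aqueous osmium tetroxide. The dishes will spend the night in 2% aqueous uranyl acetate at 4 °C.

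On the second day, I will give them 2 minutes in 0.4% lead citrate, wash, and cover with about 10 mg/mL glucose against radicals. I will image at 30 kV, staying within about 20,000×.

I won't trim steps, since it is not established that any is dispensable. The evidence is also qualitative and limited to one species, so I want a known overproducer with and without counterstain. A stained medium-only dish will show me precipitates, and negative-stain TEM will check budding.

My table will list vesicles per cell and per 100 µm², noting that I see only roughly 2–3 µm deep. Total shedding would take a supernatant assay.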